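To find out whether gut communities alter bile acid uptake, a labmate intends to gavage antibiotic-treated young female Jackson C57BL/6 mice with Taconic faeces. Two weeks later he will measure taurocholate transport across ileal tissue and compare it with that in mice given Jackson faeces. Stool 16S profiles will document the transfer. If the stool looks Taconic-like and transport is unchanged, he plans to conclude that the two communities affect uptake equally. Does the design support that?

Replace gavage with co-housing, and verify the community in the ileum itself. Two weeks after gavage, these mice have Taconic-like stool but an ileal community still distinct from the donors'. Unchanged transport could thus mean that the tissue never met the intended community. Co-housed recipients have a donor-like ileum by then.

After antibiotics and one day of plain water, he should pair each recipient with an untreated, age-matched Taconic female in a fresh cage with autoclaved bedding, food and water. Controls get Jackson partners. Pairs stay together until tissue collection.

Beforehand, he should run a small four-week pilot that includes ileal samples on day 14, comparing donor-specific and native 16S variants with those of untreated mice from both colonies.

Is success guaranteed? He can rely on co-housing to give the more donor-like ileum at two weeks in this pairing. Replacement may still be incomplete, which is why native variants are worth tracking. He should adopt paired housing and save ileal contents from every mouse used for transport.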